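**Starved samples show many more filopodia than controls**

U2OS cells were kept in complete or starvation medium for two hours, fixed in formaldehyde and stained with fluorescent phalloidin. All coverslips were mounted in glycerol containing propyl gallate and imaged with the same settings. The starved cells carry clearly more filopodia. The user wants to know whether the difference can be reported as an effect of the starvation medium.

The standard approach is to compare counts directly and treat the antioxidant as harmless, which can mislead when propyl gallate reaches living, starved cells. At 20 µM it increases their filopodia, probably by mimicking superoxide dismutase and adding to the extracellular H₂O₂ signal. Sorting that out takes catalase during starvation, H₂O₂ on fed cells and a check that catalase cancels the increase.

Here, the cells were fixed before they met propyl gallate. They could no longer signal or build filopodia, so the additive simply slows bleaching. The direct comparison is valid, and no catalase or peroxide controls are needed for this question.

**Action:** Keep the mountant. Code the slides, count filopodia per cell using one consistent rule, and measure length separately. Subtract the fed mean from the starved mean within each independent experiment, then report the average difference with its uncertainty.

Attribute the increase to the starvation medium as planned. If that medium lacks both serum and glucose, include a glucose add-back control before crediting glucose withdrawal specifically.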